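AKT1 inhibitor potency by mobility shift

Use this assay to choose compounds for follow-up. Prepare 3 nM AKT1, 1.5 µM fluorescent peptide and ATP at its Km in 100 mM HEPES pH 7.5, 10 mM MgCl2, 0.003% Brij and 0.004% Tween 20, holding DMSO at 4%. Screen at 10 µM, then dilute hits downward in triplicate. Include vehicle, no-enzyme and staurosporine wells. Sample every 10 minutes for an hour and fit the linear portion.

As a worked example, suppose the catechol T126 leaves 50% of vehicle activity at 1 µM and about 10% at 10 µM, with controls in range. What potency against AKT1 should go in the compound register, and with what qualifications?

Let's check the numbers first. A simple inhibition curve with its midpoint at 1 µM predicts 9% activity at 10 µM, so our two points fit a slope near one.

What else differs from vehicle? DMSO and detergents are matched, but only the compound wells contain a catechol, so any magnesium chelation would not cancel. However, 10 µM compound could remove at most about 0.1% of our 10 mM magnesium. We would need to remove most of it to explain this inhibition, so we can dismiss that.

The catechol could also oxidise to a quinone that attacks AKT1 cysteines, and our buffer lists no reductant. With 3 nM enzyme, a small oxidised fraction could matter. We would expect progressive flattening relative to vehicle, which fitting only the linear portion could hide, so we should inspect the whole hour. Nothing given shows this, and it chiefly affects how we interpret the potency.

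We should register an apparent IC50 of about 1 µM, refined by the full dilution fit, specifying 3 nM AKT1, ATP at Km, 4% DMSO and no added reductant. We should mark mechanism and selectivity as undetermined, and check reversibility and thiol sensitivity during follow-up. A Ki near 0.5 µM follows only if reversible ATP competition is established.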